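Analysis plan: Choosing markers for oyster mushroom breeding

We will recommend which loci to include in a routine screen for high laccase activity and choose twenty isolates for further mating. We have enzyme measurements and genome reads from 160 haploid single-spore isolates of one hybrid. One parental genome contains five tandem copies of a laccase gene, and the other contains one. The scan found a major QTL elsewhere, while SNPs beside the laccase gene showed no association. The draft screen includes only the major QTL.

The omitted candidate is a tandem array, which can change size within a cross while nearby SNPs still report parental origin. Its missing peak could therefore conceal useful dosage variation. Because its stability is unknown, we will first estimate copies in all 160 isolates as deduplicated repeat depth divided by single-copy flanking depth. We will then regress activity on copies within each major-QTL genotype. If either background shows a worthwhile gain, screening and isolate selection in that background will use measured copies. We will drop the array only if both confidence intervals exclude such a gain.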